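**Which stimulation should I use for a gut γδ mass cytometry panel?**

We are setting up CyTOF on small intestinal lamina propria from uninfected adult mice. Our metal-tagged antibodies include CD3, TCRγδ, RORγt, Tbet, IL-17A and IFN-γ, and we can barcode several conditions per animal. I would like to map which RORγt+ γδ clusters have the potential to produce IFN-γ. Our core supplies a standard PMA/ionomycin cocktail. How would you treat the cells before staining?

**Best answer**

Give them mouse IL-23 for 3 hours before any other stimulant or transport inhibitor. Use 40 ng/mL in complete medium at 37°C. Next, bring the culture to 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin). After a further 3.5 hours, wash in cold PBS and begin your viability stain.

Metal tags, like fluorophores, can only detect cytokine that the cell has made. With the core's cocktail alone, your RORγt+ γδ clusters will be nearly blank for IFN-γ. Reaching for IL-12 would distort the map. It brings out roughly as many IFN-γ-only cells as IL-23 does, but fewer IL-17A+IFN-γ+ cells, so the total shrinks and single producers look too dominant.

Use your spare barcodes for monensin alone, unprimed stimulation, and priming with 20 ng/mL IL-12. The data favoring IL-23 over IL-12 are sparse, so see how wide the margin is in your hands.

Within each cluster, add the single and double IFN-γ producers, express them as a percentage of its live cells, and subtract the monensin-only value. Show both subsets and state the stimulus in your legend.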